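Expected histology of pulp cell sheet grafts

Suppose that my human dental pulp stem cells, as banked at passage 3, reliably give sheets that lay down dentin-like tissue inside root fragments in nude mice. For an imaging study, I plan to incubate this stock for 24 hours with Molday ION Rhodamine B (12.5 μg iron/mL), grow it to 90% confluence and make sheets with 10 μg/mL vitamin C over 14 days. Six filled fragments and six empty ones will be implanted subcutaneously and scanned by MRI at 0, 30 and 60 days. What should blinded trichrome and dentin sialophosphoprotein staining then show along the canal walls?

Molday ION Rhodamine B is a fluorescent iron oxide particle that cells take into endosomes and share between daughters as they divide. Vitamin C promotes the collagen matrix that holds a sheet together, and signals from the canal dentin encourage adjacent cells to become odontoblast-like.

Heavy iron loading could impair that differentiation, but 12.5 μg/mL for 24 hours is a modest exposure, and the load per cell falls during expansion and sheet formation. There is little reason to expect it to disable a stock that reliably makes this tissue.

By 60 days, the filled fragments should therefore show a new collagen-rich, dentin-like layer along the canal walls, blue or green with Masson's trichrome, beside vascularised pulp-like tissue. Dentin sialophosphoprotein staining should be positive in the lining cells and the adjacent new matrix. Thickness will vary, and the layer may be less regularly tubular than native dentin. The empty fragments should contain little tissue or only host fibrous ingrowth, with no new dentin-like layer or positive cell lining, although their original dentin may stain.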